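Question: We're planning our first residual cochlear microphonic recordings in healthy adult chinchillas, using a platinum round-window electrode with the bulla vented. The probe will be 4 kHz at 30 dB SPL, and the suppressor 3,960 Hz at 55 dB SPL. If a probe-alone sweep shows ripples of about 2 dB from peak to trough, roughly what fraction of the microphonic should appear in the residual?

Best answer: You are asking one voltage to represent many contributors. If some push while others pull, the net value understates them all. Microbiologists meet this when an additive raises bacteria's maximal growth rate but lowers their apparent nutrient affinity, so that the observed early growth hardly moves.

Your contributors are the hair cells saturated by the suppressor. At 3,960 Hz, these sit under the peak of the probe's traveling wave, where a short distance brings a large phase change. Their currents mostly cancel, so judging their activity by the residual would badly underrate it.

The actual size has to be known from measurement. Expect about an eighth of the probe-alone amplitude, or 18 dB down. Your ripples promise no more, since alternately adding and subtracting an eighth produces about 2 dB of ripple.

For a bigger signal, raise the suppressor to 8.4 kHz. The cells there follow the probe almost in unison, giving about 40% of the amplitude, or 8 dB down. You will then be testing the 8.4-kHz place. To test the 4-kHz place, leave the suppressor there and lower the probe to about 1.9 kHz, checking for steep phase slopes that suggest neural contamination.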